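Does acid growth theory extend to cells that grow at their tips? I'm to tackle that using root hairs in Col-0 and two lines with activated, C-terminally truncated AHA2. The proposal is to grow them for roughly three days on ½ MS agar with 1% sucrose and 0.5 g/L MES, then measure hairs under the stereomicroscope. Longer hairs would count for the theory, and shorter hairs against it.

That 0.5 g/L of MES is only about 2.5 mM, which is little buffer for roots exporting extra protons. These lines acidify such plates, and even wild-type hairs shorten when the medium drops to pH 5.0. So I should expect shorter hairs than Col-0 there, and longer ones on 10 mM MES. As proposed, my verdict on the theory would be set by the plate recipe.

Above all, then, I need all three genotypes on both MES concentrations. I'll bring each medium to pH 5.7 and balance the potassium, or the additional KOH in the strong buffer will become a second variable.

Age must match too. The short phenotype is known at 3.5 days and the long one at 2.5, and I can't take other ages for granted. I'll photograph both media at both times and compare only within an age.

Which hairs count? Only fully grown ones. On the weak buffer, mutant hairs set off faster but quit roughly 100 minutes early, so young hairs near the tip could give the wrong impression.

I'll average within seedlings, then within plates, and use plates as my replicates. The test I care about is genotype by buffer: does mutant minus wild type change between the media?

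I also want to see acidity acting without the altered pump. Col-0 at pH 5.7, 5.5, 5.25 and 5.0 will do, and I'll trust that series if length falls step by step.

If strong buffer leaves the genotype gap untouched, I'll borrow a microelectrode, make sure surface pH is really being held, and only then hunt for a different cause. If the gap closes partway or turns around, I'll present both media and call the response dependent on buffering. I won't reject acid growth on the strength of the standard plates.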